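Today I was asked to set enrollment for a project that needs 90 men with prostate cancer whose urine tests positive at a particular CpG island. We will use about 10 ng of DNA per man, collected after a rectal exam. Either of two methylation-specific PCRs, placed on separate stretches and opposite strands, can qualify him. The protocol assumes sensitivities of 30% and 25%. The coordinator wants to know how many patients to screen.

Each positive begins with a methylated fragment surviving extraction and conversion and landing in a tube. With so little urine DNA, that often fails to happen, even after an exam. Our two targets sit on different fragments and different converted strands, so a man missed at one still has a fair chance at the other.

Dividing 90 by the better sensitivity gives 300 patients, but ignores that second chance. Independent assays would qualify 0.30 + 0.25 − (0.30 × 0.25) = 0.475 of patients. Both depend on how much the tumor sheds, so I trim the gain modestly: 0.30 + 0.7 × (0.475 − 0.30) is about 0.42. On average, we would reach 90 after screening about 215 men.

I will call that provisional, because the factor 0.7 has little evidence behind it and a given pair may be nearly redundant or fully independent. I will revise enrollment using the fraction positive by either assay in the first batches. If we add cancer-free controls, I must forecast their positives the same way, since those will rise too.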